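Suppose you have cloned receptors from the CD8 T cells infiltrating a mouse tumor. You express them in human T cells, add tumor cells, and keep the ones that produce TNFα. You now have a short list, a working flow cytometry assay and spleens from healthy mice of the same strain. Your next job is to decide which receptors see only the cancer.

Make CD107a degranulation your primary readout on the splenocytes, and measure TNFα beside it. A receptor that gives plenty of TNFα against tumor can give almost none against normal cells while clearly degranulating. Normal cells probably display less antigen, and releasing granules takes less stimulation than making cytokine.

So, supply mouse CD8α and CD8β, and test against medium, tumor, and dye-labeled splenocytes, both fresh and cultured. The CD107a antibody goes in at the start, because the marker visits the surface only briefly. Brefeldin A and monensin follow at one hour, and you stain at five.

What counts as background? Take whichever is higher, that receptor in medium or irrelevant receptors on the same targets. A reproducible excess of three negative-control standard deviations in either marker means self-reactivity. Confirm faint responses by blocking class I, and titrate a known peptide with its receptor to show that you could detect them.

The evidence for this gap is limited, and nobody knows how often TNFα misses. Still, require two negative markers before you write even "provisionally tumor-specific."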